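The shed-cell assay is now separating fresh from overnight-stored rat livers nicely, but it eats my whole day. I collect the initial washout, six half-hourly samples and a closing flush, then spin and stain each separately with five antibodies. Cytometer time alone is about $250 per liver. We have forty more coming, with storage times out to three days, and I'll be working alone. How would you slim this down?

I'd cut to one tube per liver: the mixed recirculated perfusate at a fixed end time, before the closing flush. If your circuit is single-pass, pool the half-hourly samples. Don't rely on the washout, even if it separates your current groups. Three-day livers shed their intact hepatocytes late, so it can make them look healthier than overnight ones. Before dropping the other tubes, confirm that this sample ranks injury correctly using your existing files and first few 72-hour livers.

Use a master mix of CD45, your hepatocyte marker and an endothelial marker, plus a nuclear stain and fixable viability dye, and add counting beads before acquisition. Spin and stain within an hour, fix in 1% paraformaldehyde for 15 minutes, wash, and batch acquisition within two or three days. Compare fixed and fresh halves first, including a 72-hour liver, and run fresh if recovery suffers.

Freeze supernatant at every time point for AST or LDH. After three days' storage, some hepatocytes may disintegrate and be missed by cytometry.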